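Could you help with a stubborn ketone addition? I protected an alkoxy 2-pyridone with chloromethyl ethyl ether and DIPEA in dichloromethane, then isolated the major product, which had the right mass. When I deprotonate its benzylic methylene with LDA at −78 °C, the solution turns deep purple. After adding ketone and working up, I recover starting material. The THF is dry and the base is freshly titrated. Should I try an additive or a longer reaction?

What stands out is that you kept the major product from dichloromethane. In less polar solvents this reagent tends to protect nitrogen, and the N-isomer can give a purple anion that fails to add. Check the isomer before adjusting the lithiation.

Find the protecting group's methylene carbon, expected near 91 ppm on oxygen or at 71–78 ppm on nitrogen. HMBC cross-peaks to both carbons beside nitrogen confirm the latter. Mass cannot decide this.

If it is on nitrogen, protect fresh pyridone in dry DMF at 0.3 M, adding 2 equivalents of DIPEA and then 3 of the chloromethyl ether. Use a hood, as it is a volatile carcinogen. Avoid silver carbonate, which can give solely N-product here. After 3 hours at room temperature, add water, extract into ethyl acetate and separate on silica, beginning with 9:1 hexanes/ethyl acetate.

Oxygen may win by roughly fourfold, but experience across substrates is limited, so check your crude NMR on a small portion. Then retry your original addition with the confirmed O-ether.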